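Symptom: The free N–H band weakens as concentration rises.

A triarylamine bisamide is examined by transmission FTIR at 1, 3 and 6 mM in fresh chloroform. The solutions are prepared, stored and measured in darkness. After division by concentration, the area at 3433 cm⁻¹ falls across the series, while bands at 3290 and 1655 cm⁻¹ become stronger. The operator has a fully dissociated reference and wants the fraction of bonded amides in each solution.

Free N–H loss measures hydrogen bonding as long as nothing else removes intensity from that band. This condition fails when light oxidises a triarylamine in a chlorinated solvent. A small radical population can then disturb the spectra of several times as many molecules, giving bands near 3200 and 1566 cm⁻¹ and making the calculated bonding an upper limit.

These solutions have stayed dark, so photo-oxidation is absent and the ordinary calculation applies.

1. Integrate the 3433 cm⁻¹ band with a consistent baseline to obtain A.
2. Obtain the integrated molar absorptivity ε by dividing the reference area by its concentration and path length.
3. Calculate the bonded fraction as α = 1 − A/(cℓε), where c is total molecular concentration and ℓ is path length.
4. Report each value directly as an estimate of hydrogen bonding.

The growth at 3290 and 1655 cm⁻¹ is what ordinary hydrogen-bonded stacks produce and supports this reading. Include temperature and sample age, because solutions in this concentration range can continue assembling on standing.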